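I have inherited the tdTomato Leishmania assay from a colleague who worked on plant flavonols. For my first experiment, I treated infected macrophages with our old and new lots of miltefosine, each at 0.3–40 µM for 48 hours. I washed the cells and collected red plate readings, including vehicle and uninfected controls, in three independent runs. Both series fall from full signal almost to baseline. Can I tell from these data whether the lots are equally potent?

Fit the fluorescence data you already have, normalising each lot to the vehicle wells on its own plate. Remove the uninfected-cell background first, then use inhibition = 100 × (1 − treated/vehicle). Both series cross the halfway point, so nonlinear regression will give an IC50 for each lot in each run.

Your colleague may have needed to count stained amastigotes, because flavonol aglycones at tens of micromolar can make macrophage cultures glow in the red channel even after washing. That extra light hides inhibition. Your cells received only miltefosine, which produces no such background, so the reporter is an appropriate readout and this comparison needs no slides.

Next, divide the new lot's IC50 by the old lot's within each run. Average the logarithms of those ratios, calculate a confidence interval, and convert back. Call the lots equivalent if the interval lies within your laboratory's acceptance limits. If it is too wide to decide, add more runs by the same procedure. Make your usual check that the macrophages remain healthy at the top doses.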